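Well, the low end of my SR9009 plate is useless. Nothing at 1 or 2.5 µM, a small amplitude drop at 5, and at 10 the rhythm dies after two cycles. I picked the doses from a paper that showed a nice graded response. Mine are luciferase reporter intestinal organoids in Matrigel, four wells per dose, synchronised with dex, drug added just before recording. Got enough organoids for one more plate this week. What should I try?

I'd spend the plate between 4 and 10 µM and check viability, because the collapse at 10 could be toxicity. Published doses often transfer poorly to organoids.

1. Run vehicle, 4, 5, 6.5, 8 and 10 µM in quadruplicate, using a fresh aliquot, matched DMSO and unchanged timing.
2. Photograph the organoids before and after, and finish with a viability assay that doesn't use luciferase, such as resazurin.
3. Once the 10 µM rhythms fade, wash two wells and resynchronise. Recovery suggests reversible suppression, while dark, disintegrating organoids suggest toxicity.

Compare amplitude relative to mean signal, so dimming doesn't masquerade as a clock effect. If amplitude only falls alongside viability, try another agonist, such as SR9011. SR9009 has REV-ERB-independent effects, so claiming specificity ultimately needs a knockdown or knockout.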